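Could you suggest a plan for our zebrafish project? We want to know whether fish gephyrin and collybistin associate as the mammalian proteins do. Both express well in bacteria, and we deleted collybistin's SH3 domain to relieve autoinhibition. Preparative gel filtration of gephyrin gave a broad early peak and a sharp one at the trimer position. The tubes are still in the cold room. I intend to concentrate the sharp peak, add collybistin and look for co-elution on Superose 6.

Save the early peak too, particularly anything near 1.2 MDa. With the mammalian proteins, deleting SH3 does not suffice for isolated trimers to carry collybistin through a column. Assembly takes higher gephyrin oligomers or brain lipids, probably because trimers suppress the necessary E-domain dimerization. Your pooling choice could therefore masquerade as a species difference.

1. Concentrate the early and trimer pools separately.
2. Dissolve dried Folch fraction I in buffer with 1% dodecyl maltoside (DDM).
3. Combine each pool with collybistin, with and without lipid, at about 17 µM per component. Leave on ice for 30 minutes, then spin.
4. Run in reducing Tris, pH 7.5, with 150 mM NaCl, including 0.01% DDM for lipid samples.
5. Look for both proteins in the void fractions by gel. Run each alone with the same micelles, since lipid itself shifts collybistin.

If the fish proteins behave alike, oligomers plus lipid will give the most complex, apparently above 5 MDa, and plain trimers none. That carryover is uncertain, so judge conservation only after all four mixtures.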